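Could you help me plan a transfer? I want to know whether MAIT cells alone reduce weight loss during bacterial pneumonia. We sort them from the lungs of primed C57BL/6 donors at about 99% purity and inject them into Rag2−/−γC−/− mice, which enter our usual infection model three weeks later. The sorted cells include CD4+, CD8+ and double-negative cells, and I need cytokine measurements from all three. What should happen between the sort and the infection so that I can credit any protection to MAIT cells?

Give the recipients a brief, early course of anti-CD4 plus anti-CD8. Your sort is good, but conventional T cells multiply in these empty hosts, and a trace can become roughly a tenth of the T cells within two weeks.

You might reject those antibodies because two of your subsets carry their targets. However, carrying the target does not necessarily mean lasting loss from a population that goes on to expand. After this short course, conventional T cells become undetectable, while eventual MAIT frequency changes little and all three subsets persist in roughly normal proportions. Why they persist is unknown. Keep all three in your cytokine analysis.

1. Harvest donor lungs seven days after priming, since naive mice yield few MAIT cells.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and record their subset split.
3. Inject 10^5 cells intravenously per host on day 0.
4. Give 0.1 mg of each antibody intraperitoneally on day 2 and again on day 5 or 6. Then stop.
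5. Allow at least two weeks from transfer for the population to stabilise. Your three weeks are sufficient.
6. Include hosts that receive antibody but no cells, so you can assess its effect on your readouts.

First run a pilot with treated and untreated recipients. Tetramer-negative T cells should disappear with treatment. Count MAIT cells per lung, because removing contaminants raises their percentage even when their number is unchanged. Compare the subsets with both the input and the untreated mice. If CD4 or CD8 staining is absent, rule out masking by residual antibody before concluding that cells have died.

The evidence for subset preservation is limited and descriptive, so modest shifts or a temporary dip remain possible. Repeat the pilot if you change clones, raise or prolong dosing, sample earlier, or move to other tissues or hosts.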